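Could your medium be doing your reagent's job? Bacterial mutants that struggle without manganese can grow normally when a little iron is present, possibly because their enzymes accept either metal. Adding manganese then appears to achieve nothing.

Likewise, casamino acids, a protein digest used to enrich media, can deliver iron to bacteria through an unidentified compound. Controls thrive, and a real iron carrier seems useless. Each medium already provides the benefit being tested.

Consider this request for our imaging service.

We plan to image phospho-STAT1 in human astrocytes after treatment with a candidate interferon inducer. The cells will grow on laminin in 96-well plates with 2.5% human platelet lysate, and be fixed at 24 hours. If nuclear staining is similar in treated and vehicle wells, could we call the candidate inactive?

Not yet, because every well contains an undefined supplement, and any activity it shares with a treatment narrows the gap between them. Lysate may act as the iron or the digest does, brightening your control nuclei and concealing a working inducer.

In glioblastoma cells, platelet lysate can switch on type I interferon signalling, even at 2.5%. Astrocytes need their own check. Before booking, grow a parallel culture in 10% fetal bovine serum for two or three passages. Image untreated cells from both media at identical settings, and measure IFN-β and MxA transcripts against the serum culture. If lysate raises the baseline, retest in serum, with added interferon as a positive control.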